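A few extra days in tiny assay wells leave Arabidopsis seedlings with weaker, later daily rhythms, even though all are then recorded in the same darkness. Nobody knows why. I note that merely queuing plates for the camera becomes a treatment.

Predatory bugs show something similar. Those given rich food on alternate two-day stretches eat far fewer poor prey than bugs that get nothing else, even when only poor prey are available. They probably live off reserves. In both cases, the schedule before the measurement helps to set the reading.

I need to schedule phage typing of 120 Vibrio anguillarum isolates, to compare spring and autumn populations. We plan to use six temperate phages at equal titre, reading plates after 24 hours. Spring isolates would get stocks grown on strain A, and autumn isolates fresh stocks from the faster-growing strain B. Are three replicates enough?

My two groups would meet reagents with different pasts, and a standard test doesn't wipe out what came before it. The producing strain corresponds to the wait in the wells or the previous meal. If B yields broader stocks, autumn isolates will look more susceptible, and if narrower, more resistant. Replicates would just repeat the bias. Matching the timing won't help here, since the difference, probably DNA methylation, is acquired during production.

The propagation host can change spot-test range severalfold, even with identical phage genomes and matching annotated restriction-modification systems. I'll first book a pilot with each phage grown on both strains, spotted side by side at equal titre. Then I'll type both seasons' isolates together, in triplicate, with the same lots, treating each phage and host combination as a separate typing reagent.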